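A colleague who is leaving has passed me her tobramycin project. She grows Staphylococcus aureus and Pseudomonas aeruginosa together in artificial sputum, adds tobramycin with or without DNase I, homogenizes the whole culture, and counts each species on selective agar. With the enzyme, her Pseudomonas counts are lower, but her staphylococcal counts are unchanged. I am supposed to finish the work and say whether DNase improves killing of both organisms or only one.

First I will put the homogenates under a microscope, alongside new vehicle and DNase-only controls, to see whether the staphylococci reach the agar equally clumped. A cluster of eight survivors gives one colony, and so does a lone survivor. Her flat counts could therefore reflect smaller clusters offsetting extra deaths.

For each species, I will take the enzyme's log10 effect with tobramycin and subtract its effect without tobramycin. A confidence interval below zero would favor improved killing, but only if declumping boosts both counts alike. A rise with DNase alone could also reflect growth or less competition, which is why I need the images.

Should the clusters differ, I will wash off the drug, divide each sample, and sonicate one portion gently. This needs validating in sputum medium, so I want counts that stop climbing, matching particle sizes, and no losses from a dispersed control.

If the staphylococcal counts still agree, I will report no detectable added killing. The Pseudomonas decline worries me less, because any dispersal would probably make it an underestimate of the benefit.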